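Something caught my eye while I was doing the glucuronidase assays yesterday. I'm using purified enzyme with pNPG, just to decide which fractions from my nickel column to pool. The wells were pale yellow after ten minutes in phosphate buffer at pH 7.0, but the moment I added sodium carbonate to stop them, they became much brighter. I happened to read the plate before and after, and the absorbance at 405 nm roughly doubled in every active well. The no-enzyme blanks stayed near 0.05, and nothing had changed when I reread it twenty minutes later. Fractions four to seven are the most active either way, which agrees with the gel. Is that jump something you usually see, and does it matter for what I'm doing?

Yes, that jump is expected, and it doesn't change your decision, so go ahead and pool fractions four to seven.

The enzyme releases p-nitrophenol, which only absorbs strongly at 405 nm when it is deprotonated. Its pKa is about 7.1, so at pH 7.0 a little under half is in the yellow form. Carbonate raises the pH to 10 or above and converts essentially all of it, roughly doubling the signal. Your low blanks show that the substrate isn't breaking down appreciably by itself, and the steady reading twenty minutes later shows that the reaction really stopped.

If you later want specific activities, use the stopped readings with a p-nitrophenol standard curve made in the same buffer, carbonate and well volume.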